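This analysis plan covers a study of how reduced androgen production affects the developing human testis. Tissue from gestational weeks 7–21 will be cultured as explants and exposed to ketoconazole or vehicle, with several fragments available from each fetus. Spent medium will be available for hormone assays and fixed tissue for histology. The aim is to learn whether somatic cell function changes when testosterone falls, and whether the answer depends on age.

Keep hCG out of the base medium and use it only in a separate stimulation arm. Supplying it to all cultures seems physiological, but it can conceal ketoconazole's suppression, perhaps by overcoming partial enzyme inhibition. It is also unnecessary here, because even second-trimester explants release enough testosterone over 14 days to show a decrease.

1. Supplement MEMα with 10% fetal bovine serum, 2 mM glutamine, 2 mM pyruvate, and 1× each of insulin-transferrin-selenium, non-essential amino acids and penicillin/streptomycin. Omit LH as well.
2. Assign fragments from every fetus to vehicle, 1 µM ketoconazole, 1 IU/mL hCG or 1 µM flutamide, matching DMSO at 0.1%.
3. Maintain 1 mm³ fragments in 40 µL hanging drops for 14 days. Renew all medium every 48 hours and pool it per fragment, accepting that transient effects will be lost.
4. Assay testosterone and androstenedione by LC-MS/MS. Report suppression as 100 × (1 − treated/same-fetus vehicle mean), using paired tests within age groups.
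5. Require suppression in each age group before analysing other outcomes. Anticipate testosterone falling by about two thirds in the youngest tissue and by a third to nearly half from week 12. If suppression is weak, pilot further doses while monitoring cords, cleaved PARP and BrdU, since 10 µM can disrupt cords.
6. Assay secreted INSL3, AMH and inhibin B, because normal staining does not establish normal function. Similar decreases under the receptor blocker flutamide, with testosterone unchanged, would support an androgen-specific effect.
7. Treat null findings in older tissue cautiously, as milder suppression could explain them as well as an early window of sensitivity could.

Evidence on masking is limited, and laboratories disagree. Before any use of hCG throughout, compare vehicle and ketoconazole in its presence and absence, and accept it only if suppression persists. That check will matter for longer cultures, serum-free media or questions about stimulated secretion, where omission may be unsuitable.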